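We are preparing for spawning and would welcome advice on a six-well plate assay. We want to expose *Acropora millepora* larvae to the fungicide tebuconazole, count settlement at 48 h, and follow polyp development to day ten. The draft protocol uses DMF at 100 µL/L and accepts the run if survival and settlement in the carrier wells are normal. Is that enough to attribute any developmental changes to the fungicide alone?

Normal survival and settlement would not establish that the animals are indifferent to the carrier. Adult *Montipora digitata*, in one clone at any rate, eject mesenterial filaments in DMF, probably starting below your dose. Over 96 h, even fifteen times your dose has no detectable effect on their survival, tissue, colour or photosynthetic efficiency. Your species and life stage may differ, so find out.

1. See whether you can omit DMF. Stir excess fungicide in seawater at 26.5 ± 1.5 °C for 48 h or longer, let it stand for at least an hour, and dilute from the middle 80%. You cannot exceed solubility this way. The recipe is also unvalidated above log Kow 3.6, and tebuconazole lies near that boundary, so analyse a practice batch.

2. Replace solutions every 48 h and measure the fungicide going in and coming out, since actual exposure may be far from nominal.

3. If DMF proves necessary, give every treatment the same minimal amount, and run both carrier and seawater wells.

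4. Pilot that amount in six independent wells against six of seawater for all ten days. Using coded plates and a stereomicroscope, record ejection as present or absent at 96 h and through to the end. Very young stages may lack scorable filaments, so it is also worth noting swimming and contraction.

5. If the groups are only a well or two apart, repeat with more. If DMF clearly adds ejection, abandon it or pilot again at about 6 µL/L or less, which is not a guaranteed safe level. If it adds none, keep the dose but score every carrier control, as a small pilot can miss a weak response.

6. Retain survival, settlement and development as your toxicity measures, since ejection is no general indicator of harm.

Make the practice batch before spawning, and if it covers your range, run the plates without DMF.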